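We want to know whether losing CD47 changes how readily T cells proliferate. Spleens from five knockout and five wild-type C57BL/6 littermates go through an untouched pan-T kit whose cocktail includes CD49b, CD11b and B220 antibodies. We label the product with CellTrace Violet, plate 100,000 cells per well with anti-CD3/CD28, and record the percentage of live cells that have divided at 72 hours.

Stain both genotypes for viability, CD3, CD4, CD8 and NK1.1, once before dye labeling and again at harvest. The reason follows from how each well is filled.

Negative selection keeps whatever its antibodies miss. Immature NK cells can lack CD49b, CD11b and B220, and CD47-deficient spleens hold more of them. If p is the CD3+ fraction of live singlets, N plated cells supply only N × p T cells. You therefore need 100,000/p cells per well.

That adjustment leaves the NK cells in place. They divide too, probably on T-cell IL-2, and knockout ones divide more. If contaminants make up a fraction f at harvest, then:

Ungated divided fraction = (1 − f) × T + f × C

Here T and C are the divided fractions of T cells and contaminants. Genotype can shift f and C while T stays constant, so measure T directly in NK1.1-negative CD4+ and CD8+ gates.

The size of the error is not established. Compare your gated and ungated values, and confirm any difference with sorted T cells, since gating cannot undo effects on neighbors.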